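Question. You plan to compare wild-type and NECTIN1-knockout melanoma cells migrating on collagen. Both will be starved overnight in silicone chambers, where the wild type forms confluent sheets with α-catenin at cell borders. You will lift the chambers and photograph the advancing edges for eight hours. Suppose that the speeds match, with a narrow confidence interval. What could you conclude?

Model answer. A negative result from one culture condition is only informative if that condition gives the protein something to do. Omit the circumstance in which a difference matters, and unlike things look alike. Calcium sensors that differ greatly in cells, for example, can seem similar in a buffer without magnesium.

For an adhesion protein, the danger would be an absence of junctions. Freshly trypsinised controls in a transwell can migrate as freely as knockouts, which is why they need dense seeding and time to settle. Here, however, migration starts from an intact, starved sheet, and α-catenin at the borders indicates that junctions are present.

I would therefore take the result at face value and report it with its interval. Losing NECTIN1 has no substantial effect on how fast these sheets advance over collagen in eight hours.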